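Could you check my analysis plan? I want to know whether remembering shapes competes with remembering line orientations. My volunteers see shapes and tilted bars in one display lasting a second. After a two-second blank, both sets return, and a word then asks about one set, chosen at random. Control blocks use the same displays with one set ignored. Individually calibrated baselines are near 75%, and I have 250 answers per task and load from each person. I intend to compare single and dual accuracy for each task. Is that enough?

Yes, go ahead with that comparison. A dual-task result can mislead when one task sits inside the other's retention interval. The enclosed task may then get priority and look unaffected while the longer one absorbs the loss. Collecting two answers causes further trouble, because the first can disturb the second. Your shapes and bars appear together, wait through the same blank and return together before a single question is chosen. Neither problem arises, so you have no reason to change the procedure.

For each volunteer, fit a logistic regression of correctness on task, load and their interaction. Express each task's cost as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)], and give its confidence interval. Your baselines leave enough room for a drop to show. Check that the individuals agree in direction with the group.

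If both costs are reliably positive, report that the tasks interfere with each other. That conclusion covers the trial as a whole, since the competition could occur during encoding, storage or both.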